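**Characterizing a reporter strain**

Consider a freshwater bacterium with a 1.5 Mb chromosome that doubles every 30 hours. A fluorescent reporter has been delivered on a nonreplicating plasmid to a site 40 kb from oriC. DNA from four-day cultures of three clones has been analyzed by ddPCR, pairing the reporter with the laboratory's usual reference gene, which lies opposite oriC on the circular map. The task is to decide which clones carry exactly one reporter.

Droplet counts from growing cells include unfinished chromosomes, on which early-replicating genes are already duplicated. The origin-to-terminus ratio is 2^(C/τ), where C is replication time and τ is doubling time. Borrowing a fork speed from *E. coli* predicts almost no excess here, but slow growers may copy DNA slowly too. A correct clone could read roughly 1.3–1.7 and be discarded for apparently retaining plasmid.

The remedy is to change the reference. Choose a single-copy gene within 10 kb of the reporter, outside the homology arms and absent from the plasmid. Duplex the assays, calculate λ = −ln(negative droplets/total droplets) for each, and report λ_reporter/λ_neighbor.

In replicate wild-type cultures at the same growth stage, measure the native insertion site against the neighbor to establish the single-copy range. Also measure the neighbor against the old reference, which reveals the positional bias. Evidence for its size in slow growers is thin, so rely on these controls. Test clones that repeatedly exceed baseline for vector backbone and extra insertions, and confirm structure by PCR across the locus.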